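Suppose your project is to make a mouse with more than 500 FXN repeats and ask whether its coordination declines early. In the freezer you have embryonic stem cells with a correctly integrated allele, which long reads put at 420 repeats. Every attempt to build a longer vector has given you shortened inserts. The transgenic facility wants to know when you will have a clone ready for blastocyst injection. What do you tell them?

Tell them you must first lengthen the resident allele. Electroporate wild-type Cas9 ribonucleoprotein to break both strands about 15 bp from the tract. You may prefer a gentle nickase, since that works at C9orf72, but nicking has given no detectable expansion at FXN or TCF4. After cutting, most tracts stay unchanged, and around three in a hundred gain a hundred repeats or more. So screen 200–300 colonies by PCR and confirm with long reads. Evidence is thin and results vary between labs, so check your own yield before booking injections.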